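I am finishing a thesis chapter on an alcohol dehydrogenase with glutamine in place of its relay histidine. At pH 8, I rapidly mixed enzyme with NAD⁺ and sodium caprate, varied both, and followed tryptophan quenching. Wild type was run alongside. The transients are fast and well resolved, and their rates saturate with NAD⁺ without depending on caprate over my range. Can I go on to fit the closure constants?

Yes, go ahead. The danger with a relay mutant arises when the bound trap must shed a proton or form an adduct, because saturation cannot speed that step. Caprate is already ionized at pH 8 and forms no adduct, so that bottleneck is absent.

Fit your progress curves globally to NAD⁺ binding, reversible closure and caprate binding, allowing each enzyme species its own fluorescence factor. Treat wild type identically, and present the closing and reopening constants as estimates under that scheme.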